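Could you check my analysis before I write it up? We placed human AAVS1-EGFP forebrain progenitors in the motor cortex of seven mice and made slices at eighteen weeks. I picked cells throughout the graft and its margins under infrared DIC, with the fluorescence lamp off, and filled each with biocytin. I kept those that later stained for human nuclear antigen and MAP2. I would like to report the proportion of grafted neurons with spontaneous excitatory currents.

The usual approach is to divide the neurons with currents by the neurons recorded, and it can mislead when fluorescence decides which cells get patched. EGFP can be silenced as progenitors become neurons, even at AAVS1, so a green sample may omit mature, well-connected cells.

You chose your cells with the lamp off and established their identity by staining. A neuron that had lost EGFP could enter your sample just as readily as one that had kept it. The ordinary calculation is therefore right, and you need no correction for reporter visibility or extra recordings from dark cells.

Apply the same recording quality limits, observation time and event threshold to every cell. For each mouse, divide the number of confirmed human neurons with currents by the number of confirmed human neurons that passed those limits. Show all seven proportions, with their mean and a confidence interval, treating the mouse as the replicate. Describe the outcome as spontaneous excitatory input at eighteen weeks, leaving open whether it comes from host neurons or other grafted cells.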